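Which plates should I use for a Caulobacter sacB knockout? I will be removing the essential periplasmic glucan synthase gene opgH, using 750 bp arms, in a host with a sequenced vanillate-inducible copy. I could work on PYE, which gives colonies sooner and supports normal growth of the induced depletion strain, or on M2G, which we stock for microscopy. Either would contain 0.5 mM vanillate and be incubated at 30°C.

Best answer: Deleting an essential gene sounds like the problem, but your second copy and constant inducer provide for that.

Look instead at your argument for the faster plates, which rests on cells that have already been made. Keeping a mutant alive is often easier than obtaining it. Transformation and counterselection can expose a frailty that never shows in a growth curve.

With OpgH, the frailty is probably osmotic, as its glucans protect the envelope in dilute media such as PYE. That is unproven, since your two media also differ in nutrients and growth rate. In practice, though, PYE can yield next to no deletions, so the days you saved would go on genotyping wild-type colonies.

Choose M2G with vanillate, where this construction does work. Use it for the broths as well as the plates, including recovery and the outgrowth before sucrose, because the vulnerable step hasn't been identified. Budget three to five days per plating. Check about 24 sucrose-resistant, kanamycin-sensitive colonies by PCR from outside the arms, and move to PYE with vanillate only once you have a confirmed clone.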